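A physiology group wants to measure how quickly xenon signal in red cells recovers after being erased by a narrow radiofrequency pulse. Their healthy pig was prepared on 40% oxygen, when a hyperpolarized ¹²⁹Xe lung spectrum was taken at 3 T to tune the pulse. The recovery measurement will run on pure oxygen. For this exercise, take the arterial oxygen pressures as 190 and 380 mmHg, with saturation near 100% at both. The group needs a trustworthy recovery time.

Question 1: Where should the pulse be centered?

Answer: It should sit about 2 ppm below its original setting. Human behavior would suggest a rise that ends at saturation, but in swine the resonance descends with added oxygen and seemingly continues after saturation. Using pressure, the predicted change is −0.01 × (380 − 190) = −1.9 ppm, or nearly 70 Hz downward.

Question 2: How would the original tuning distort the recovery time?

Answer: An off-center pulse leaves some red cell signal intact, so a model that starts from zero can mistake the leftover for fast recovery. The membrane line also remains near 197 ppm, leaving a gap of only about 10 ppm. The retuned pulse must be selective enough to spare it.

Question 3: What should be verified before collecting the curve?

Answer: The slope is a weakly established guide for healthy pigs at roughly 180 to 390 mmHg. Allow about 20 minutes on pure oxygen, measure arterial oxygen pressure, and repeat the spectrum at unchanged inflation. Center the pulse on that peak and confirm that it suppresses the signal.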